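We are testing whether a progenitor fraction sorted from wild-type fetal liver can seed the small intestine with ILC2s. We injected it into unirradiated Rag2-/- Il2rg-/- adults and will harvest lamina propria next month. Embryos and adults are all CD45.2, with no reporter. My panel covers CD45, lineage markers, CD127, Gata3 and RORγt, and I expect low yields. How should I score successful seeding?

The usual first move would be to call any mouse with Lineage- CD127+ Gata3-high cells positive, trusting the host to contribute none. Yet this strain can carry a small endogenous population with that profile, enough to explain a low yield entirely. It has been described in lung, and only some groups detect it. Whether your colony has it in the gut is something you must measure.

Add ST2 and CD25, which those host cells lack. Process uninjected littermates and unirradiated recipients of wild-type marrow with your test mice, taking lung as well as intestine. Within Gata3-high RORγt- cells, draw a double-positive gate that is virtually empty in uninjected animals. Check that the marrow recipients populate it in each tissue, particularly because intestinal ILC2s can stain weakly for ST2.

Score seeding when counts and frequencies clearly exceed that tissue's baseline. B or T cells can confirm engraftment if your fraction makes them. Leave animals with only marker-negative cells unscored, and resolve them by repeating with CD45.1 embryos, which would reveal origin directly.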